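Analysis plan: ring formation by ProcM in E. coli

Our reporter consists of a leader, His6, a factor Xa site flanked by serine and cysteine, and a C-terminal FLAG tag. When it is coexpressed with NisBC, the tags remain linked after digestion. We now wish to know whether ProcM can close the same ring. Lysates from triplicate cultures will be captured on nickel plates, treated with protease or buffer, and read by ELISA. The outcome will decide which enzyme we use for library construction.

The natural first move is to install ProcM and its leader and leave the core alone. That could wrongly eliminate ProcM, because the tags are part of its substrate. Highly charged FLAG can prevent ring formation by ProcM even in a core that NisBC accepts.

Our primary construct will therefore carry the more neutral HA in place of FLAG, with the FLAG version run alongside it. For each, percent resistance will be 100 times the digested signal divided by the buffer-treated signal. Background will come from cultures lacking synthetase and from separate alanine replacements of the serine and cysteine. A serine-to-threonine variant will also be tested, since reduced but persistent resistance supports enzymatic closure.

If only the HA version exceeds background, we will score ProcM as active and adopt HA. If neither does, we will test a natural substrate for dehydration (18 Da lost per site) and for rings by fragmentation before rejecting the enzyme.

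Evidence for preferring HA is thin, and a rescue will not prove that charge was responsible.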